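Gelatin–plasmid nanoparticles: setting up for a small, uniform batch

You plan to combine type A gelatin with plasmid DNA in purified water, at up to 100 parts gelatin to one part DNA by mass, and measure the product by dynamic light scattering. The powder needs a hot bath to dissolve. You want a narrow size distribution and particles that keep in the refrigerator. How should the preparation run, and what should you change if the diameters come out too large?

Look first at how warm the gelatin is when the DNA goes in. Using it straight from the bath seems sensible because it is fully melted. However, at 100:1 in water, mixing at 55 °C gives particles more than twice as large, and much less uniform, than mixing at 37 °C or room temperature. Whether this also happens at 30:1 is unsettled, but cooling costs only time, so do it there too.

1. Dissolve the gelatin in purified water at 3 mg/mL and 55 °C.
2. Cool the solution to 37 °C before it touches any DNA.
3. Bring the plasmid, at 100 µg/mL in water, to 37 °C.
4. Combine equal volumes and vortex at maximum speed for 1 minute. This gives 30:1 at about pH 6.2, with diameters a little under 200 nm.
5. Stabilize the assembled particles with four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, cooling rapidly each time.
6. Coat with protamine and store in water at 4 °C. Cycled, coated 30:1 particles hold their size for three weeks, while uncycled ones grow within days.

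If a batch aggregates, check the mass ratio. A 50:1 mixture is nearly neutral in charge and clumps, whereas 30:1 and 70:1 lie on either side of neutrality and give small, uniform particles.

If particles stay large at a suitable ratio, mix triplicates at 23, 37 and 55 °C. Give them equal time at 25 °C, measure size and polydispersity, and adopt the temperature that gives the smallest, most uniform product.

For routine batches, write "cool gelatin to 37 °C" into the protocol immediately above the DNA addition, and return to the hot bath only after assembly.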